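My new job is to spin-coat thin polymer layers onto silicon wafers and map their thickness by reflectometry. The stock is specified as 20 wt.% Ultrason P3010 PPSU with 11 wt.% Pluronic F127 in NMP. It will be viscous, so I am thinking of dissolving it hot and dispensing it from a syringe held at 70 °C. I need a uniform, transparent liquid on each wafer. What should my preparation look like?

The heated syringe is the weak point in my idea. This composition separates on heating and remains two-phase from room temperature to about 200 °C. Warmth would make it easier to dispense, but I would be dispensing a cloudy mixture. What clears it is a chill followed by a return to room temperature.

That means all my hot work comes first: 5 hours at 120 °C and 800 rpm, then 12 hours of degassing at 60 °C. Once the bottle has cooled, I will seal it and take it down to about −16 °C. Overnight is my first guess, and I will try longer if haze persists. It must then stand closed until it reaches 20–25 °C, so that no condensation gets in.

I cannot count on it staying clear, so the wafers should be cleaned in advance. Nor does a clear stock guarantee a good layer, which I will still have to judge from the maps.

I will use a wide, unheated dispensing tip, control thickness with spin speed, and coat as soon as I have confirmed that the stock is clear.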